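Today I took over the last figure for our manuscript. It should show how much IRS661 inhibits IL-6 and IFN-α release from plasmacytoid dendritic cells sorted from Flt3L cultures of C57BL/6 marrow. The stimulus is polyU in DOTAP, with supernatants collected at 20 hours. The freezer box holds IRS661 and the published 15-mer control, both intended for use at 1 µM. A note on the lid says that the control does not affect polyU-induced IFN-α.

That note covers the very readout on which this control can look innocent. At 1 µM, the 15-mer can drive IL-6 and some IFN-α without agonist, and it can push polyU-induced IL-6 higher. Dividing by those wells could oversell our IL-6 result.

I will order two shuffled versions of IRS661, both fully phosphorothioated 20-mers with its base composition, no 5′ inhibitory motif, no CpGs and no guanine runs. Support for scrambles is thin too, so neither gets trusted untested.

My rows will be vehicle, each scramble and IRS661, with all oligos at 1 µM. My columns will be medium, DOTAP and polyU in DOTAP. Every supernatant gets both ELISAs.

To keep a scramble, I need baseline readings in the first two columns and a scramble-to-vehicle ratio tightly around one in the third, across separate marrow preparations. I will drop one that stimulates and titrate down one that inhibits.

The figure will show 1 − (IRS661 / vehicle), with unstimulated vehicle subtracted from both. If the scramble-referenced version disagrees, I will revisit the control before submitting.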